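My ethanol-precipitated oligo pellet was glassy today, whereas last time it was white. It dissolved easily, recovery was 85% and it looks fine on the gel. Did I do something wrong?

No, you did nothing wrong. An 85% recovery, easy dissolution and a clean gel mean the precipitation worked, so go ahead and use it.

Clean oligo pellets are often clear or glassy. A white one usually contains more coprecipitated salt or carrier, or is simply larger or dried differently, so today's may even be the cleaner of the two.

If you want more consistent pellets next time, these habits help:

- Use 0.1 volume of 3 M sodium acetate at pH 5.2 and 3 volumes of ethanol, chill for at least 30 minutes, and spin at top speed for 20 to 30 minutes.
- Rinse with cold 70 to 80% ethanol and air-dry for only 5 to 10 minutes.
- Point the tube hinge outward so you know where a clear pellet will be, and add 10 to 20 micrograms of glycogen if you need to see it.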